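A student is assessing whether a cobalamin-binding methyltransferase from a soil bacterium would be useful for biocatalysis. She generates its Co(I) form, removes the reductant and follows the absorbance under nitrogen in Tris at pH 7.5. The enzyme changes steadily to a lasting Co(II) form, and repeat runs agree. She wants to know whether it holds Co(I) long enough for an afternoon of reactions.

**1. Can she reject the enzyme if the decay is too fast?**

She cannot yet, because she has measured enzyme and buffer together. In the photoreceptor CarH, anaerobic Co(I) is lost faster in Tris than in phosphate. That evidence comes from one protein, so she must test whether hers behaves similarly.

**2. What experiment should she do next?**

She should exchange a portion completely into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5, and run it beside Tris with equal pH, ionic strength, temperature, degassing and Co(I) preparation. If phosphate precipitates a required metal, she should screen other buffers. She then fits exponential loss near 388 nm to A(t) = A∞ + ΔA·exp(−kt) and compares the half-lives, ln(2)/k. She should work in the buffer that preserves Co(I) longer and quote the conditions with the lifetime.

**3. Is leaking air a better explanation?**

A substantial leak should carry the cofactor on to Co(III). Lasting Co(II) argues against that without excluding trace oxygen, so the buffer comparison comes first.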